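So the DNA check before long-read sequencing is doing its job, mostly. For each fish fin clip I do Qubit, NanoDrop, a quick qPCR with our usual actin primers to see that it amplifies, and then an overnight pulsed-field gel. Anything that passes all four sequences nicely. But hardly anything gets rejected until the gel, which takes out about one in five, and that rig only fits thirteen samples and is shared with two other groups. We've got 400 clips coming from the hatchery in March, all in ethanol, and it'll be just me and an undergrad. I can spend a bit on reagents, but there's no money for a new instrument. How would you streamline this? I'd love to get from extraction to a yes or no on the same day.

I'd replace the actin check with a long-range PCR and save the pulsed-field gel for borderline samples. Your failures are presumably fragmented DNA, which still amplifies well over a short target.

1. Design a single-copy nuclear amplicon of 10 to 15 kb, with primers in conserved exons. Run 5 to 10 ng with a long-range polymerase for about 24 to 28 cycles, staying below plateau.
2. Measure the product with Qubit or PicoGreen, subtract a no-polymerase blank, and express it relative to a known good DNA. Confirm a single band during setup, and use actin on failures to check for inhibition.
3. Before March, calibrate on 30 to 40 extracts already scored by pulsed-field, including plenty of failures. Set pass, fail and borderline zones.
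4. Keep Qubit and NanoDrop, and work in batches of 24 to 48. With overnight lysis and a fast polymerase, you should have same-day calls.

The calibration matters because PCR may not distinguish 30 kb DNA from 100 kb. If your failures are that subtle, try Qubit recovery after a short-read eliminator precipitation, or pay a core for Femto Pulse runs. If they are obvious smears, three hours on ordinary 0.5% agarose beside uncut lambda may be all you need.

Ask the hatchery to use at least ten volumes of 95% ethanol, change it after a day, and keep the clips cold.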